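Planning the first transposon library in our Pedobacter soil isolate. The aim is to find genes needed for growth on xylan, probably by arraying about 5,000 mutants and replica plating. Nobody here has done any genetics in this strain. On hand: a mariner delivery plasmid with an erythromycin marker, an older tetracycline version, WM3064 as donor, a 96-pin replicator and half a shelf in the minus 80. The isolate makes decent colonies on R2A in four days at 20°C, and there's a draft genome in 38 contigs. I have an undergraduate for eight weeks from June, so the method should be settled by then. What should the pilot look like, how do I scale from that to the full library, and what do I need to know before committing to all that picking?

Test the selection and screen first, because Pedobacter is often multidrug resistant. Plate dense cells on R2A with erythromycin at 10 to 200 µg/ml and tetracycline at 2 to 50. Confirm clear growth on defined xylan medium and none without carbon, since R2A would mask mutants. Check that the marker and transposase have Bacteroidetes promoters.

Pilot erythromycin if it selects cleanly, otherwise tetracycline. Mate washed exponential cultures at 1:1 and 1:4 donor to recipient on R2A with 0.3 mM DAP, overnight at 20 to 25°C, alongside each parent alone. Select without DAP for a week. Tetracycline can let unmodified recipients form colonies by then in Flavobacterium psychrophilum. Pedobacter may differ, so if you use it, check that a matched mating with plasmid-free donor stays blank through your last picking day. Map 10 to 20 colonies by arbitrary PCR, looking for distinct insertions, and check for backbone loss. Your draft genome is adequate. Rehearse pinning and freezing with one plate.

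Scale using colonies per mating, corrected for the fraction with confirmed insertions, making several independent matings and freezing aliquots in 15% glycerol before June. Below roughly 100 colonies each, optimise first or switch to targeted knockouts of xylan utilisation loci.

Five thousand mutants fill about 53 plates, so measure that shelf. Expect to hit only about 60% of nonessential genes, and redundant xylanases may escape detection. Pin onto xylan, xylose and glucose to exclude auxotrophs, and reserve three weeks for retesting and mapping. For near-complete coverage, pooled Tn-seq is better, although cross-feeding hides secreted enzyme mutants.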